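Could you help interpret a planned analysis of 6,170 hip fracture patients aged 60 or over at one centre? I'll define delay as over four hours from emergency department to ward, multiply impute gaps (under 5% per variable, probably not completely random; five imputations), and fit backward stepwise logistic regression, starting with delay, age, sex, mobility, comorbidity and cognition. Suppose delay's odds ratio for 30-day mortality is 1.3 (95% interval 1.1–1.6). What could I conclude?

Multiple imputation fills each gap with several plausible values predicted from the other variables and carries that uncertainty into the pooled interval. It handles missingness explained by recorded characteristics, provided the imputation model includes mortality and delay. Could it manufacture your association? With under 5% missing per variable, the missing records would have to be very unusual, so that is unlikely, and five imputations are reasonable.

You could conclude that, at your centre, waiting over four hours is associated with about 30% higher adjusted odds of death within 30 days, plausibly 10% to 60%. As the data are observational, this supports delay as a risk marker without establishing that faster transfer would prevent deaths.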